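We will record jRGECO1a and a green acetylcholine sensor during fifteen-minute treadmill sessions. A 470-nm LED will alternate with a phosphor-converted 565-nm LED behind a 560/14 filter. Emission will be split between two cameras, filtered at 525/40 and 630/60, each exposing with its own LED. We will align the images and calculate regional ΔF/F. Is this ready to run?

**Comments.** With two emitters in one tissue, either can be mistaken for the other if both reach the same detector. This type of 565-nm LED also emits near 425 nm, which can pass its bandpass and excite the green sensor. Behind a multiband emission filter, that contaminates the red frames and calls for a 450-nm excitation longpass.

Your red camera, however, accepts only about 600–660 nm, so it rejects the green band however that is excited. The extra longpass is unnecessary, and you can proceed, provided that you include the usual correction for changing hemoglobin absorption, especially in the green channel.

1. Record with the listed filters.
2. Align the two cameras' images.
3. Calculate ΔF/F as usual, treating the red frames as jRGECO1a fluorescence.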